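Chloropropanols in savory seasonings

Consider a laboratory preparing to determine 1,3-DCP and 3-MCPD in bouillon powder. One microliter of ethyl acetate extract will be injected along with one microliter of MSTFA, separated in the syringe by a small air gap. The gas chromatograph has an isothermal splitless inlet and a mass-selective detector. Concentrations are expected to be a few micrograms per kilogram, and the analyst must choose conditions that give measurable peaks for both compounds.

Although silylated samples are conventionally injected at 200–250 °C, that range sacrifices sensitivity when these chloropropanols are derivatized during injection. Their response is higher near 100 °C, and further cooling lowers it and worsens precision. Results differ between laboratories, so the analyst should start at 100 °C and compare triplicate injections of one standard there with triplicates at 150 and 250 °C. Uncorrected peak areas are required, since dividing by a labeled standard cancels the loss under examination. The bouillon extracts should then be run wherever the weaker compound gives its highest repeatable area.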